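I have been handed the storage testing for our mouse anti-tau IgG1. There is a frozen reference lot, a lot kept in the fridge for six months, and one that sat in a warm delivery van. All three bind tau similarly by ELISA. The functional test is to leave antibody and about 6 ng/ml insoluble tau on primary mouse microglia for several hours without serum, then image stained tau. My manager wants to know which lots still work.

What would a spoiled lot look like? My first thought is dim cells, but the stain only shows tau that has entered and has not yet been degraded. Working IgG1 engages Fcγ receptors and speeds lysosomal disposal, so it may leave about half the control signal. A lot that binds tau but has lost Fc function could let complexes pile up to around twice control. If I passed lots on brightness, I could give the damaged one top marks.

So potency has to mean lowering. With S as above-background tau spot area per viable cell, I will compute 1 − S(lot)/S(isotype) inside each of three cell preparations and compare the dose curves with the reference.

I first need a time course to find when control tau stands well clear of background. I cannot assume that stopping early removes degradation. Then I will preincubate tau with 0.01–10 µg/ml of each lot for 30–45 minutes at 37°C, and plate these beside matched isotype, tau alone and untreated cells. For detection I want a rabbit antibody that binds far from our epitope.

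Could a faint well fool me? Yes, if tau never entered or the stain was masked. I will look for a rebound with anti-CD16/CD32, started 1.5 hours ahead and titrated to about 3 µg/ml. A rebounding D265A version with identical variable domains would make masking unlikely.

I will also titrate chloroquine from an hour ahead, with and without antibody. It inhibits basal degradation too, so rescue only supports lysosomal involvement. To see delivery to acidic compartments I will use pHrodo-labelled antibody, with a no-tau control because free antibody gets in as well. If my manager asks about uptake itself, I will measure tau disappearing from the medium.

My expected sizes have thin support, so the reference lot and receptor block must establish the direction here. A pass will not demonstrate complete degradation or efficacy in vivo.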